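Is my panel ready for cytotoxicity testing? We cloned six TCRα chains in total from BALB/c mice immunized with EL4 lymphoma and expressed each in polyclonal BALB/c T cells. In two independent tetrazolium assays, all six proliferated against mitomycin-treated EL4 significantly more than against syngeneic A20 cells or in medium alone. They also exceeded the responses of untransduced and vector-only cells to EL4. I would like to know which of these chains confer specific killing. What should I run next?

The natural next move is to take the proliferating cultures into a killing assay, and you should do just that.

Screening on tumor cells causes trouble when the nonresponders are thrown away. Some T cells kill a tumor without measurably proliferating against it, perhaps because it supplies too little costimulation. In that situation, you would also screen against splenocytes carrying the tumor's MHC haplotype and advance anything positive with either stimulator. But you cloned six chains and all six passed. There is no rejected chain for splenocytes to recover, so you can proceed as follows.

1. Prepare the six transduced populations together with untransduced and vector-only cells from the same batch. These controls matter because polyclonal T cells have some alloreactivity of their own.
2. Prepare fluorescent EL4 targets and, separately, fluorescent A20 targets. Use healthy cells that have not been treated with mitomycin C.
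3. Mix each T cell population with each target at two T cells per tumor cell, in triplicate. Include targets alone to show spontaneous death.
4. Culture for 24 hours, stain with propidium iodide, and read the samples by flow cytometry. Make sure your scatter gate retains dead targets.
5. For every well, divide the number of fluorescent targets positive for propidium iodide by the total number of fluorescent targets.
6. Compare the groups by ANOVA with Tukey's correction. Keep chains that kill EL4 significantly more than both control populations do and leave A20 death at control levels.
7. Confirm the result with an independent transduction.

Let the killing results settle the final choice, even if they rank the chains differently from the tetrazolium signals. Since your entire panel enters this assay, the earlier screen cannot have cost you a killer.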